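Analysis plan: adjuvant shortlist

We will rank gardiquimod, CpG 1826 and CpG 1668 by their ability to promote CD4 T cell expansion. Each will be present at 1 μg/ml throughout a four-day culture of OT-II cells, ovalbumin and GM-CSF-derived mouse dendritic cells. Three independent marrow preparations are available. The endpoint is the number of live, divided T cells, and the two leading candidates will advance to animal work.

Raw counts confound stimulation with suppression by agonist-induced nitric oxide and prostaglandin E2 (PGE2). Because NO synthase inhibition alone barely helps, we will cross 40 μM L-NMMA with the cyclooxygenase inhibitor indomethacin at 10 μM from setup, giving four arms. Counts will be divided by each arm's antigen-only count.

We will report doubly inhibited responses beside uninhibited suppression, nitrite and PGE2. Rescued proliferation will not decide advancement alone, since less suppressive agonists may perform better in animals. That association is tentative, so expansion in mice around day eleven will settle the order.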